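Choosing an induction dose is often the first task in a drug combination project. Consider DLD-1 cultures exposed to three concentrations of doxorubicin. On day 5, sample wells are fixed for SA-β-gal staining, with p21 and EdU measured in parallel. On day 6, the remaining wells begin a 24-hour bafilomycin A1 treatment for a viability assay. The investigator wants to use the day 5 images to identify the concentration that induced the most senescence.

Most people would begin by counting the blue cells, and here that is correct. SA-β-gal must be left out of a senescence definition when the scored cells have already received bafilomycin, since staining can remain nearly absent a week after washout. These wells were fixed a day before the inhibitor was added, so it cannot have affected them. Divide positive cells by all cells scored at each concentration, using a common threshold, and confirm that the leading dose also gives raised p21 and low EdU incorporation.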